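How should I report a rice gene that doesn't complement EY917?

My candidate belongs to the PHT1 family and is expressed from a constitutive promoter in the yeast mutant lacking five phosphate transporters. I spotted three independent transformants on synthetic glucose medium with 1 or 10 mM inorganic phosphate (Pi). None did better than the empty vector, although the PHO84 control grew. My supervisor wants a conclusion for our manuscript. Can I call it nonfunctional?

Not yet. On those plates your protein must satisfy the entire phosphorus requirement, and a weak transporter may fall short. Repeat the test with and without 1 mM glycerol-3-phosphate (G3P), which supports enough growth for a little extra uptake to become visible.

1. Prepare phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8. Exclude galactose if your stock carries the inducible PHO84 rescue plasmid.
2. Add 0, 0.1, 1 or 10 mM KH₂PO₄, equalizing potassium with KCl. Split each batch and give half 1 mM G3P, added filter-sterilized after cooling to limit hydrolysis.
3. Grow your transformants to an OD₆₀₀ of 1 in selective medium with 1 mM G3P. Do the same for the mutant with empty vector, the mutant with a known transporter, and wild type with empty vector.
4. Wash, starve of all phosphorus for four hours, and adjust to an OD₆₀₀ of 0.5. Spot 5 µL of tenfold dilutions, putting all controls on every plate.
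5. Incubate at 28°C. Read G3P plates at about three days and Pi-only plates for up to six.
6. Score against the empty-vector mutant on the same plate, since it also uses G3P. Choose the Pi levels that best separate your controls. Rescue on Pi alone is most convincing. A Pi-dependent advantage seen only with G3P suggests weak activity, but an equal advantage without Pi does not demonstrate transport.
7. Confirm in liquid with 1 mM G3P plus 1 mM Pi, using at least three biological replicates. Track growth for about 28 hours, and measure total phosphorus per dry mass in washed cells collected at an OD₆₀₀ of 1. Both should exceed the empty-vector values.

The benefit is documented for few proteins, the dose is not optimized, and plates and liquid may rank constructs differently. Proof takes radiolabeled Pi uptake, and yeast cannot establish the gene's role in rice. If both series are negative, report "no detectable complementation."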